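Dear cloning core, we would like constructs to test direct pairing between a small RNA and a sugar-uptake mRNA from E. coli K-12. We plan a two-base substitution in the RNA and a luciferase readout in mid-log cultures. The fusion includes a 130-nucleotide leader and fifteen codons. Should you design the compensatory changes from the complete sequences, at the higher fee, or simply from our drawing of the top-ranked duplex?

Please send the complete sequences. Your drawing shows the contact that the substitution is meant to break, but cannot show what else depends on those bases. An edit often removes an unlisted function along with the intended one, and the intended one is blamed for everything. Deleting a polymerase loop at its published boundaries, for example, can take out a DNA-contacting hinge residue, making the loop look indispensable.

For you, the unlisted function would be a second duplex with the same mRNA. If repression needs both, a reporter built from the drawing would stay unrescued, and you might wrongly report indirect regulation. That requirement is documented for one RNA–target pair, and its frequency is unknown.

Because the same bases can pair at two sites, failure at the top site alone cannot rule out pairing. We will scan the leader and all fifteen codons for complements to the 10–15 bases around your substitution, keeping short matches and wobble pairs. If there is a second site, we will supply reporters compensated at the first, the second and both. Run these and the original with empty vector and each RNA, normalising every reporter to its own empty-vector value. Don't drop a site because wild-type RNA still represses its single mutant. Judge it alongside the combined reporter.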